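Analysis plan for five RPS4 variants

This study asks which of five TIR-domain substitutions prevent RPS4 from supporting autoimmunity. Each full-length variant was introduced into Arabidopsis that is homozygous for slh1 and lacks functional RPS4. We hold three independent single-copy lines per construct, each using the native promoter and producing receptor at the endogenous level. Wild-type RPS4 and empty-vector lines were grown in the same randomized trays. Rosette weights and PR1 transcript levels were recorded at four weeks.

We will classify the variants directly by complementation. Log rosette weight and log PR1 expression will be compared with the wild-type transgene, treating construct as a fixed effect and line and tray as random effects. Consistently larger plants with lower PR1 will indicate impairment.

A parallel assay of the isolated TIR fragment is warranted when function is judged from a transiently overexpressed receptor pair, which can mask defects. Our lines express endogenous amounts in the plant of interest, so that concern does not apply and the full-length comparison is sufficient.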